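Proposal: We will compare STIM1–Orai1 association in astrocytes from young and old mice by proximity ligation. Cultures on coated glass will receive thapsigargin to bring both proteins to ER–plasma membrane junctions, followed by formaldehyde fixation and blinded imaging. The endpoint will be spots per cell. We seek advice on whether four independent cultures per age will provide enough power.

Review: The power calculation depends on an endpoint that counts objects while the treatment packs their constituents together. When several units register as a single event, extra units add to its size and leave the tally unchanged. At overexcitable fly synapses, a miniature electrical response taken for one vesicle probably contains several, so vesicle release is underestimated.

Here, new protein pairs might likewise disappear into existing spots. Both ages could then look unresponsive, however many cultures you add. In SH-SY5Y cells, store depletion can enlarge spots without raising their number, though merging is unproven and other labs do see higher counts. For astrocytes, this is a suspicion to test.

Please schedule a pilot with stimulated and unstimulated young cultures, amplified together and analysed at one threshold. Measure count, mean spot area and integrated intensity per cell. Specify as the primary endpoint whichever distinguishes these controls most consistently, then calculate the number of cultures from its effect size and its variation between independent preparations.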